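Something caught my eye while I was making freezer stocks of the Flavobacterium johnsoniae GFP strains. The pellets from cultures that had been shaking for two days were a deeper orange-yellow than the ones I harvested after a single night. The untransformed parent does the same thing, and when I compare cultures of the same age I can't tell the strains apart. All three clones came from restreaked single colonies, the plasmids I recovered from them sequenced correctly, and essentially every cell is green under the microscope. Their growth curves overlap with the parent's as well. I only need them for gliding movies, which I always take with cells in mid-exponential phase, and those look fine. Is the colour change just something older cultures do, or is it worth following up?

It's just something older cultures do, and I wouldn't follow it up. The yellow-orange colour of F. johnsoniae comes mainly from flexirubin pigments in the outer membrane, and pellets commonly look deeper after longer growth, as pigment builds up and there are more cells packed together.

You've already made the comparison that matters. The untransformed parent changes in the same way and the strains match at the same age, so the colour is following culture age and has nothing to do with GFP or the plasmid. With correct sequences, uniform fluorescence, overlapping growth curves and normal gliding, your clones are well checked, and the mid-exponential cells you film never reach that stage anyway.

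Stocks from either harvest should be fine, so there's no need to remake them. For future stocks I'd favour the overnight cultures, simply because younger cells tend to revive better. Carry on with the movies as you are.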